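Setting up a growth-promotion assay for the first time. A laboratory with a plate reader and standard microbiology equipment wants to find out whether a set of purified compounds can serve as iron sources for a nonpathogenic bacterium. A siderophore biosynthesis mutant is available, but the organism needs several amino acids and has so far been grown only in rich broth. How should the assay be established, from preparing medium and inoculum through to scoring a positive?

Use a liquid assay in Chelex-treated defined medium, and first find conditions where the mutant grows only when given iron.

- Supply the required amino acids in purified form, at the lowest level giving good growth, in buffered minimal salts with a carbon source. Stir with Chelex (5 g per 100 mL) for two hours and filter, adding tryptophan, cysteine, vitamins, magnesium, calcium and iron-free trace metals afterwards. Work in plastic, and confirm good growth with 20 µM FeCl3.
- Chelex-treated casamino acids (0.3%, from one lot) are a fallback. They can contain catechol-like iron carriers that Chelex may leave behind, raising the background and hiding a positive. Whether your organism uses these is uncertain, so compare its low-iron growth on both supplements.
- Titrate 2,2'-dipyridyl from 0 to 400 µM. Choose the lowest concentration that suppresses the mutant while the parent still grows.
- Preculture overnight in the medium without iron or dipyridyl to deplete stores. Wash twice and inoculate 200 µL wells at OD600 0.005.
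- Test compounds in triplicate at 0.1, 1 and 10 µM, both iron-free and preloaded with substoichiometric iron. Include solvent, matched iron alone, a known usable siderophore or parent supernatant, and uninoculated blanks, since iron complexes can be coloured.
- Read for 24 to 48 hours with shaking, filling the edge wells with water.

Score a positive as dose-dependent growth above both solvent and matched iron (twofold is a reasonable cutoff) on three separate days. Stimulation should disappear in iron-replete medium.

If the defined medium won't support growth, seed the mutant into rich agar containing titrated dipyridyl and look for growth halos around discs of compound.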